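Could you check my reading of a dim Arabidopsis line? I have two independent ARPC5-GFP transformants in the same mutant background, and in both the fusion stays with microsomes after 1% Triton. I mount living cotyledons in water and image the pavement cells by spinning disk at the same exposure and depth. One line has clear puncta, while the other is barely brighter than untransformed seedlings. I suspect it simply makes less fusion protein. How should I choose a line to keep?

Run an anti-GFP blot on equally loaded total extracts, as you normally would. Faint ARP2/3 signal can mislead after aldehyde fixation and detergent treatment, which can remove even a complex that resists Triton in microsomes. That calls for MBS crosslinking before and during fixation. Your cotyledons, however, are alive in water, so nothing has extracted the protein and crosslinking has no role. Lower expression is a sensible reading. Compare band strength with background-subtracted fluorescence across several seedlings, then keep a line that rescues the mutant and is bright enough to image.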